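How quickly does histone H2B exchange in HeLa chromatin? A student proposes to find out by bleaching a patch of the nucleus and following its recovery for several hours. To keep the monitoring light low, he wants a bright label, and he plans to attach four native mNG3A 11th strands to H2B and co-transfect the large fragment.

Four native mNG3A strands on H2B give HeLa nuclei only about a third more fluorescence than a single strand gives.

1. What does this mean for his plan?

He would lengthen the histone's tag while gaining little room to lower the illumination. One complemented strand is already nearly as bright as the intact fluorescent protein.

2. What should he build instead?

He should shorten every repeat by its last three residues, Asp-Met-Met, and add back one or two aspartates. Each version should be made with and without tyrosine replacing phenylalanine 12. He can budget for a good four-copy redesign to deliver a little more than twice the single-copy signal.

3. How should he choose among them?

He should transfect each four-copy variant and the native array in parallel, using 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well of a 24-well plate. After normalizing to a co-expressed reference fluorophore, he should search high expressers for aggregates, which could distort recovery curves. He should do the bleaching with the brightest variant that outshines the native array and forms none.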